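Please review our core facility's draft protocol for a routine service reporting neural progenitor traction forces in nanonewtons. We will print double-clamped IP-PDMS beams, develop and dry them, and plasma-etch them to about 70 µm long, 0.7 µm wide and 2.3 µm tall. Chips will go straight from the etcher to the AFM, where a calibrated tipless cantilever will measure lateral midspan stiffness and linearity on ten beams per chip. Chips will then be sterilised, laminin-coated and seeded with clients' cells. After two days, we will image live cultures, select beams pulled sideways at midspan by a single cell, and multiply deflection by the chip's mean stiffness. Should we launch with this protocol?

Multiplying deflection by stiffness requires that the calibration match the loading. Here, lateral AFM loading at midspan matches the selected cells, and direct measurement after etching captures the effects of printing and plasma treatment. Ten beams per chip reveal whether a mean is representative. Double-clamped beams stiffen as deflection approaches their width, but the linearity measurement covers this within the tested range.

The beam must also be mechanically unchanged between calibration and use. That holds well for a silicon cantilever, which absorbs no water and has a free end to relieve expansion. These beams are polymer, fixed at both ends, measured dry just after etching, and then used after sterilisation, coating and two days in warm medium. Their stiffness depends on axial stress as well as modulus.

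The sensitivity can be estimated from the buckling strain of a clamped beam, π²w²/(3L²). With a width of 0.7 µm and a length of 70 µm, this is about 0.03%, so axial strains of that order substantially alter lateral stiffness. If IP-PDMS expands like ordinary silicone, at roughly 0.03% per degree, warming to 37 °C on a rigid substrate imposes about ten times that strain. Existing tension or compliant anchors may prevent buckling, but would not guarantee unchanged stiffness. Solvent exposure and water uptake can shift the stress further. Plasma also leaves a stiff oxidised skin, which matters in so thin a beam and can change with ageing and immersion.

The net size and direction of these effects cannot be predicted from the protocol. Because they would be shared across a chip, close agreement among ten dry beams would conceal them.

The service should not launch as drafted, since the reported nanonewtons carry a substantial risk of systematic error. The AFM calibration should be moved into medium at 37 °C, using cell-free beams that have undergone the same sterilisation, coating and two-day incubation, with forces reported only within the linear range measured there.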